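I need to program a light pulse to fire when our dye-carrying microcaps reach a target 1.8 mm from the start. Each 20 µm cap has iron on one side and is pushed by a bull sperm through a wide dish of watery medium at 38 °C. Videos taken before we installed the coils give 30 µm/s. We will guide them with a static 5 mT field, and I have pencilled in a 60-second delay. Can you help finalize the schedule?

At 60 seconds, the caps may be well past the target. A static steering field can increase distance per beat without changing frequency, probably because restraining the head's side-to-side rotation changes the flagellar waveform. Start with 1.6 × 30 = 48 µm/s, which gives about 38 seconds for a straight path.

That factor rests on limited evidence, so calibrate before setting the timer.

1. Film capped cells with and without 5 mT for three seconds at about 500 frames per second.
2. Smooth the tracks over 0.1 seconds, and obtain beat frequency from tail curvature. Check whether speed divided by frequency rises in the field.
3. Switch the coils on and off around a single swimmer to confirm reversibility, and make sure empty caps stay put.
4. Measure guided progress toward the target, since a helical path covers less useful distance than its speed suggests.

Set the delay to 1,800 µm divided by that rate of progress, and use the variation between swimmers to choose the exposure window.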